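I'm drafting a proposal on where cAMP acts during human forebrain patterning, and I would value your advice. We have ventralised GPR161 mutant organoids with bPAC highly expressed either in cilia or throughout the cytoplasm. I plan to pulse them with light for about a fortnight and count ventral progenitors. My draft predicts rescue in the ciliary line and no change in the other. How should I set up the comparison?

Change that prediction first. At high expression over a fortnight, you should expect the cytoplasmic enzyme to reduce ventral fate as well. Long-lasting cAMP elevation can rescue this mutant from either location, so your intended negative control is a second treatment.

Make the parental mutant your ventral reference, and run every line both lit and dark. Add a pilot with continuous 500 nM forskolin, whose success would also point towards cytoplasmic rescue. Use the F198Y variant and 660 nm working lights to limit unintended activity. Start stimulation at 470 nm for 100 ms every two minutes.

Your test of location is (ciliary dark − ciliary lit) − (cytoplasmic dark − cytoplasmic lit), calculated from ventral fractions and reported with a confidence interval. An interval spanning zero does not prove equal potency.

Then budget for a series with decreasing light or expression, measuring cAMP in both compartments. The evidence here is sparse, and gentler stimulation may reveal ciliary specificity. Claim it only for a dose and duration at which you have shown it.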